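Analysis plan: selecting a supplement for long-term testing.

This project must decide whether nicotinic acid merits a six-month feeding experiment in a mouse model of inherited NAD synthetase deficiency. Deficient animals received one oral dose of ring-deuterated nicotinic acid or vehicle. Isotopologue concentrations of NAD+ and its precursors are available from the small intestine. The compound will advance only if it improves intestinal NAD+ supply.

A ring label reports only where the ring goes. BST1 can exchange the base of nicotinic acid riboside for endogenous nicotinamide, bypassing synthetase and yielding unlabeled NAD+. Requiring incorporation could therefore eliminate a useful supplement.

We will estimate dosed-minus-vehicle differences in total, unlabeled and labeled NAD+ per tissue mass. Advancement requires that the confidence interval for the total difference lie above zero. Labeling will inform mechanism only, with exchange supported by joint increases in unlabeled NAD+, unlabeled nicotinamide riboside and labeled nicotinic acid riboside. Because the bypass is unestablished at dietary doses, we will first repeat this test at the intended feeding dose.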